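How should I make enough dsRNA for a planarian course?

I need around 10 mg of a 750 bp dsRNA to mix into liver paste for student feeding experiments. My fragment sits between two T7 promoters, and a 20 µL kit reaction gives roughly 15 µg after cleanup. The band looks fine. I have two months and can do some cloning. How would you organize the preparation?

Most people would simply multiply the recipe, which here means over 13 mL of reaction. Change the template first. Your promoters send polymerases toward each other along the same DNA, where they probably interfere. Pointing them apart, each into its own target copy, should give roughly three to seven times as much in vitro.

Build the left half as three terminators that stop leftward transcription (T7, rrnB T1 and T7 will do), then your fragment, then a T7 promoter pointing left. Add about 225 bp of spacer. Build the right half as a T7 promoter pointing right, your fragment again, and three rightward terminators.

Keep sense on the top strand in both copies. The left promoter then makes antisense and the right makes sense, whereas flipping a copy leaves you with nothing to pair. Synthesis companies may struggle with the repeat, so assemble the halves separately if necessary and confirm that your clone retains both.

Cut the plasmid in its backbone, leaving the terminators attached. Incubate 250 fmol in a 20 µL reaction at 37°C for two hours. Digest with DNase and RNase T1, and then purify. The T1 matters because tandem terminators leave ragged single-stranded tails. Once trimmed, the product has fewer apparent multimers than you would get by cutting at the outer target ends for run-off, although run-off keeps the advantage of outward promoters.

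Only now read the absorbance, so unpaired RNA is not counted:

dsRNA (µg) = A260 × 46.5 × dilution factor × volume (mL).

On a native gel, look for slower multimers and shorter duplexes, and estimate the full-length share. Divide your 10 mg by the full-length yield per millilitre to get the production volume.

Support for this comes from a narrow range of conditions, and longer incubations might shrink the advantage. Try both templates at small scale before ordering reagents.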